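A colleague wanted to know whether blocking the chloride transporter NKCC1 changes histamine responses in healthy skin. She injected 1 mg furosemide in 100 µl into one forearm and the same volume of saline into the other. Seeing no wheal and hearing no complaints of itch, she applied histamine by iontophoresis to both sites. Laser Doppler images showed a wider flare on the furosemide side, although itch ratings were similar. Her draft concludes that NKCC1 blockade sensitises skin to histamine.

The conclusion needs a measurement of what the injections do without histamine. Lack of itch and wheal does not show that perfusion was unchanged. This volume of saline typically yields about 3 cm² of flare, and this furosemide dose adds 3–4 cm², which could explain her whole difference. The evidence is limited and other laboratories' results vary, so she should establish the size herself.

She should add unchallenged furosemide and saline sites on opposite arms, preferably testing both 0.1 and 1 mg. Each needs a scan of about 25 cm² before injection, every minute for ten minutes, and at the delay used for her histamine readout. Area is the count of contiguous pixels above the site's baseline mean plus two standard deviations, times pixel area.

Within each volunteer, she should then compute (furosemide with histamine − saline with histamine) − (furosemide alone − saline alone). A value near zero gives no support for sensitisation, although overlapping areas may not sum simply. Naming NKCC1 is also premature, because injectable furosemide is alkaline and she has no pH-matched control.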